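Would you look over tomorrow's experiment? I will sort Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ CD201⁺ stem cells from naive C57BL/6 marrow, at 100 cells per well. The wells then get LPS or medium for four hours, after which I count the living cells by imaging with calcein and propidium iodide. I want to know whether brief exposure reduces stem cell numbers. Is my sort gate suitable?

Your cells meet LPS only after they have been sorted. CD201 gating creates false depletion when it is applied to marrow from recently challenged mice, whose stem cells have downregulated the marker. You select resting cells, and your later count relies on viability dyes, so a change in CD201 cannot hide any of them.

Go ahead with your gate. Divide each donor's cells between the two conditions, image whole wells, and count calcein-positive, propidium iodide-negative cells. Compare LPS with medium within each donor, treating mice as the replicates.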